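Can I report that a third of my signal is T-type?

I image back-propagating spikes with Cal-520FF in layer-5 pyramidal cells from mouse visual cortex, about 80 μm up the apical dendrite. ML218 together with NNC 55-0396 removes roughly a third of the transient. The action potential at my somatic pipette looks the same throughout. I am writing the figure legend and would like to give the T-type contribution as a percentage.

Best answer: For now, call it a drug-sensitive fraction and say that spike changes may contribute. That combination can lower the dendritic spike, possibly through an off-target action. A lower spike should open fewer calcium channels of other types, so your number probably overstates T-type entry by an unknown amount. Your somatic pipette cannot rule this out.

The measurement you need is voltage at 80 μm. Load JPW1114 for 30 minutes, repatch without dye, and image at 20 kHz before and after the same drug application. Separate cells are fine, and you will want 8–10. Correct bleaching, average about four sweeps, and compare height and width.

If the spike shrinks, write that the drugs reduced both spike and calcium, and try a chemically unrelated blocker. Only selective block with an unchanged spike justifies an approximate share.

Should you move on to N-type block, watch for the opposite error: lost BK activation can widen the spike and raise calcium, which calls for retesting with BK already blocked. Not every lab sees these effects, so let your own voltage traces decide.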